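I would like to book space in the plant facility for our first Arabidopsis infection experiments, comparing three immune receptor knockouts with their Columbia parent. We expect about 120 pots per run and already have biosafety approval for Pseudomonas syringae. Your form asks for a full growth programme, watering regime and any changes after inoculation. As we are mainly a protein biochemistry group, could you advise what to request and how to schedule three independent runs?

Please request 10 hours of light at 120 to 150 µmol/m²/s, 22°C by day, 20°C at night and 60 to 70% humidity. Short days give broad leaves that are easy to infiltrate. Specify one plant per 7 cm pot, stratified for three days at 4°C and domed for the first week. Each run needs about one square metre, including spares.

For watering, ask for bottom watering two or three times weekly, draining after 30 minutes, and a final soak the day before inoculation. Request biological fungus gnat control and no sprays, which can alter defence responses.

Inoculate at four to five weeks. Plants should then move to a separate containment cabinet with the same light and temperature, since warmth suppresses many immune receptors. Once infiltrated leaves have dried, keep them at about 80% humidity or loosely domed, sample on days 0 and 3, and autoclave the waste.

Sow the three runs two weeks apart, using fresh inoculum for each and randomising all four genotypes within every tray. That means booking about ten weeks, with room for 360 pots at peak, plus the infection cabinet in weeks 5, 7 and 9. If space is tight, consecutive runs take about 18 weeks. Either way, reserve a provisional fourth run and sow a few extra Columbia plants for infiltration practice.

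If a TIR-NBS-LRR knockout looks like Columbia, use that fourth run to grow and infect at 24°C, since backup resistance can hide the loss of RPS4 at 22°C. This varies between labs and may not apply to your receptors, so check that Columbia stays resistant and repeat any difference.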